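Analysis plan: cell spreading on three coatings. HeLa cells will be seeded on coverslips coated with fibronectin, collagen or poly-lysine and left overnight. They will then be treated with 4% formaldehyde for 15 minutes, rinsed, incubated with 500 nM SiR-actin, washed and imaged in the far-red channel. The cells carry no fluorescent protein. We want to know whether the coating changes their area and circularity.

Staining will go ahead as planned. SiR-actin is a concern in living HeLa cells, where it stabilises filaments and can cause blebs and aggregates, especially with verapamil. Live shape measurements therefore call for the weaker-binding SiR-XActin. Here, formaldehyde fixes the cells before they meet the dye, so staining cannot make them bleb. SiR-actin also survives the wash and gives the brighter signal. We will segment the outlines with identical settings, calculate area and circularity (4π × area / perimeter²), and compare coatings across independent cultures.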